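An antibody against glutamate chains can reveal three closely spaced bands in cells expressing the enzyme TTLL11. Two are tubulins, and the middle one is an unidentified protein. Because it stays modified when mutations weaken the enzyme's hold on microtubules, a box drawn around all three makes defective mutants look active.

A chromatogram can mislead in the same way. In leaves engineered to produce taxadiene, a drug precursor, adding the enzyme HMGR raises a native compound with nearly the same retention time and main ions. Yield seems to climb when it has not. Each analyst has measured a window and assumed that it has one occupant.

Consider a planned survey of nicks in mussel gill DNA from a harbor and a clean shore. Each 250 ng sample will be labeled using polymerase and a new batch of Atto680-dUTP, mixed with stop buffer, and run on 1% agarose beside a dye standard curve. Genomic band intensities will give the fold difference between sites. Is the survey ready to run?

Here the window is a band, and whatever else fluoresces within it will swell the total. Some batches of Atto680-dUTP contain impurities that accompany genomic DNA through agarose, much as the native compound accompanies taxadiene. With such a batch, incorporation would be overestimated and the ratio between sites compressed. A standard curve would merely convert the excess light into excess dye.

One difference simplifies matters. The enzyme under test creates the interference in both earlier cases, whereas this kind comes from a reagent and appears in blanks.

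The protocol therefore needs a P30 gel-filtration spin column between stopping and loading, with DNA measured afterward. Test the batch using no-DNA and no-polymerase reactions at full dye concentration, both with and without cleanup. The cleaned controls should be nearly blank. Omit the column only if the uncleaned ones are negligible beside the faintest mussel sample.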